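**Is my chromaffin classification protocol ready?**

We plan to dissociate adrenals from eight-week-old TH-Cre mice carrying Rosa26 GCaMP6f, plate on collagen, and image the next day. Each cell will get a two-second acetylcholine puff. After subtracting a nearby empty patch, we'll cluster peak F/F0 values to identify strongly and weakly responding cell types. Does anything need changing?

**Best answer**

You are assuming that everything left after subtraction reports calcium. Living material also emits and absorbs light, and a detector credits those contributions to whatever you meant to measure. In brain imaging through cleared skull, running can produce apparent activation even with a calcium-insensitive label, possibly because constricting vessels leave less blood in the light path.

For you, the likely intruder is autofluorescence within each cell. GCaMP6f is dim at rest, so in a weakly expressing cell it may supply little of F0. If it supplies 7%, a fifteenfold change reads as twofold, and your clustering invents a cell type.

That explanation is untested, but TH-Cre does label chromaffin cells unevenly, even with Rosa26, and the faintest give about sevenfold smaller ratios. Before clustering, plot peak ratio against background-subtracted baseline at identical settings, and compare kinetics. Dim, noisy cells whose times to peak and half-widths match those of your bright cells point to weak expression. Bright cells with small ratios instead suggest high resting calcium. Stain for GFP and tyrosine hydroxylase, name the groups by basal brightness, and keep their amplitudes separate. For new crosses, consider the more uniform Sox10-Cre.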